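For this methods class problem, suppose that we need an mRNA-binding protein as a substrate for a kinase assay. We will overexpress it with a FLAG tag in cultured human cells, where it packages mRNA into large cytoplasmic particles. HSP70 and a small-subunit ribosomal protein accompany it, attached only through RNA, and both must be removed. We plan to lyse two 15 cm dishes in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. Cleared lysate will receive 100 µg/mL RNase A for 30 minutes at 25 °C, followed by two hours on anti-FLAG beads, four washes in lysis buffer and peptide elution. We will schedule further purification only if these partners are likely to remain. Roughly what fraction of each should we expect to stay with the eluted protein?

What is my first expectation? Both partners are attached only through RNA, and 100 µg/mL is plenty of RNase A, so I am tempted to say that only a few percent will remain.

What does that require? The enzyme must reach the connecting RNA. That is easy with naked RNA or exposed stretches between scattered proteins. This protein, however, packages mRNA into large particles, and overexpression may coat the RNA more densely still. A link can be made entirely of RNA and yet be shielded from RNase.

Could the digestion conditions be the problem instead? I doubt it, because RNase A works in this salt and detergent, needs no metal, and should overwhelm the endogenous inhibitor. It spares poly(A), but access is my larger concern.

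Would the two hours on beads finish the job? Digestion will continue, though presumably in the cold, and extra time does little for stably protected RNA. Nor should Triton and 150 mM NaCl unpack the particles. The washes remove only what has been released, and peptide elution recovers surviving complexes intact.

Would clearing remove the particles first? It might pellet the largest, but ordinary messenger ribonucleoproteins stay in the supernatant.

Should the two partners behave differently? They might, since the small subunit protects a stretch of mRNA itself, while HSP70 could sit on exposed or buried RNA. Direct chaperone binding is excluded by the problem, and I have no sound basis for separate figures.

What, then, do I expect? I would plan on roughly half of each remaining, relative to an undigested preparation. That is a judgment from inferred shielding, so I have low confidence in the number and moderate confidence that removal will be inadequate. I would schedule further purification, using high salt to loosen the particles before separation, and blot the final material for both partners.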